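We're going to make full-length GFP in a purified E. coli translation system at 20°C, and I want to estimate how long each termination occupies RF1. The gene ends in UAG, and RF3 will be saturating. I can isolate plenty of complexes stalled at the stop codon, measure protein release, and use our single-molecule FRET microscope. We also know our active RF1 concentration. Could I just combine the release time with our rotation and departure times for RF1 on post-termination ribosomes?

Test that sum against turnover before relying on it. With very short peptides at UAA and 20°C, rotation comes about 30 s after the first RF1 binding, despite rapid release, and post-termination ribosomes skip the extra wait. This has not been established for a complete protein or for UAG, but an omission that large would dominate your estimate.

First, measure single-round GFP release with excess RF1 at 20°C. If release itself is slow, check RF1 activity and methylation.

Next, use the same reagents and temperature with a fiftyfold excess of complexes over active RF1, keeping RF3 saturating. Calculate cycle time as the amount of active RF1 divided by the initial release rate.

Compare that with release plus the later steps, roughly 2 s at this temperature. If release and turnover are both fast, treat the correction as small and keep your sum. If the cycle is much longer, film RF1 arriving on complexes that still carry GFP on their tRNA. Use the time from first binding to rotation, plus departure, as RF1's occupancy time.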